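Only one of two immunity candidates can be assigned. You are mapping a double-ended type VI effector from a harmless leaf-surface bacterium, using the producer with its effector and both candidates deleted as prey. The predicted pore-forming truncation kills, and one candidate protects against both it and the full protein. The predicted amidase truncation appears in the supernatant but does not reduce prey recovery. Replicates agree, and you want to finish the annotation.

**Possible cause.** The producer may tolerate the amidase independently of immunity, concealing a working pair. More replicates or catalytic mutants cannot expose it. Such resistance is documented for very few effectors, so test it directly.

**Remedy.** Repeat the mapping in a second species.

1. Check that the periplasm-targeted amidase harms laboratory E. coli while the secretion domain alone does not.
2. Find the attacker's other effectors by comparing wild-type and secretion-deficient secretomes. Their killing would swamp yours.
3. Delete them and the studied effector, sparing immunity and structural genes. Residual killing suggests a missed effector. If Hcp secretion falters, use catalytic inactivation instead.
4. Add back an empty vector, the full effector, or each truncation. Verify secretion and include a secretion-deficient control.
5. Challenge both species, carrying neither, either, or both candidates. Begin with four attackers per prey for four hours on agar.

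**Interpretation.** Compare log counts within species. Amidase killing confined to E. coli indicates prey-dependent activity, and the candidate that blocks it is its partner. If neither prey dies, try other species or conditions before declaring inactivity.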